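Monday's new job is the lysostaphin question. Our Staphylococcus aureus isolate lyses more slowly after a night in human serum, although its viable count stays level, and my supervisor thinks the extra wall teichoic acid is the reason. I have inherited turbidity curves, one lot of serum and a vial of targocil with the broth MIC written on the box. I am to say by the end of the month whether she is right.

That MIC cannot tell me what happens in serum, where targocil's export block can leave D-alanylated teichoic acid raised even at 128 µg/ml. Unchanged lysis would settle nothing.

I'll add separate cultures with tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml), which act on TarO and can hold it at baseline. That is thinly documented, so I'll check my isolate, extracting equal cell numbers for alcian blue native gels and enzymatic D-alanine assays. Lysis curves count only once (inhibitor − broth)/(serum − broth) is close to zero on both measurements.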